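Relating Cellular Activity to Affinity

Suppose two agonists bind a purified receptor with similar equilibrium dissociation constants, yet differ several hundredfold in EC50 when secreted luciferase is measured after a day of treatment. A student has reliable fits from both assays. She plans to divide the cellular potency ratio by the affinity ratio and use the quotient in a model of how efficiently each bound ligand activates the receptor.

Such a quotient can serve as a model constant only if it holds still. The equilibrium affinities do, but the luciferase reading sums a history of signaling. When one agonist's EC50 settles early and the other's continues downward, the inferred efficiency depends on the hour of harvest, possibly by more than an order of magnitude. How often this happens is poorly established.

To find out, measure entire curves at several times under identical conditions, covering both plateaus even if an EC50 moves 100-fold. Compute R(t) = EC50_B(t)/EC50_A(t), and test across separate experiments whether log R changes. A steady R can be used within the window examined. A moving R should be followed further and always quoted with its time.

Next, compare how quickly an upstream signal rises at equally effective doses, such as the 24-hour EC80 values. Even a clear lag does not demonstrate a different activation mechanism. Those doses are far apart in concentration, and the more dilute ligand may just take longer to reach or occupy its receptor.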